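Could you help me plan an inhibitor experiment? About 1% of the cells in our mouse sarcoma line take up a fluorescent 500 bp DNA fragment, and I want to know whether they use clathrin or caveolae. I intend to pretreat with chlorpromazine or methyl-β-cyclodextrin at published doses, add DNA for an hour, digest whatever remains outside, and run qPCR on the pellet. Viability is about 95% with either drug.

First establish that each drug makes far fewer cells leaky than naturally take up DNA. Your 95% viability leaves room for five damaged cells per competent cell, and surface digestion does not reliably remove DNA from them.

The treated-to-control ratio is roughly r + kd/f, where r is the share of genuine uptake remaining, f the competent fraction, d the newly leaky fraction, and k the DNA per leaky cell relative to a competent one. At k = 1, just 1% leakage would hide complete inhibition.

1. Measure f after protease stripping, confirming internal DNA by confocal microscopy.
2. Titrate several drugs per pathway, including nystatin and cytochalasin D. Doses tolerated by other lines may damage yours.
3. Include an impermeant dye with the DNA to estimate d, and estimate k from probe brightness. Keep kd/f well below the decrease you seek.
4. Digest with DNase, then proteinase K, and run qPCR against a genomic reference.

Assign a route only when independent inhibitors reproducibly lower internalized DNA. The formula and dye check are untested safeguards, so inspect the cells too.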